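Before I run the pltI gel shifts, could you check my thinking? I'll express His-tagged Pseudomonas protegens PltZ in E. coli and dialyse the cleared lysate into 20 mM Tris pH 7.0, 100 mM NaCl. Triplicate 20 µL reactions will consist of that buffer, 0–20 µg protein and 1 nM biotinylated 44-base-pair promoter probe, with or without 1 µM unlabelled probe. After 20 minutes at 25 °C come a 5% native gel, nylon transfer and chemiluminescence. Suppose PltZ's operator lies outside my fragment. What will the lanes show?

What catches my eye is crude lysate with no nonspecific competitor DNA. You have roughly 0.6 ng of probe facing up to 20 µg of E. coli protein, including HU, H-NS and other DNA binders. Even if those made up just 0.1% of the protein, they would outnumber the probe by tens of times.

So without the operator, I'd still expect shifted bands, smears or signal in the wells, with free probe fading as lysate increases. Only the zero-protein lane is sure to look clean.

Would the unlabelled probe expose this? At a thousandfold excess, roughly 0.6 µg, it will soak up nonspecific binders too and largely restore free probe. You could get a reproducible, dose-dependent, competable shift and wrongly place the operator within your fragment.

I'd add poly(dI-dC), starting around 1 µg per reaction, run empty-vector lysate alongside, and compare your competitor with a scrambled one. Better still, use the His tag to purify PltZ. A fragment lacking the operator should then show no specific shift.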